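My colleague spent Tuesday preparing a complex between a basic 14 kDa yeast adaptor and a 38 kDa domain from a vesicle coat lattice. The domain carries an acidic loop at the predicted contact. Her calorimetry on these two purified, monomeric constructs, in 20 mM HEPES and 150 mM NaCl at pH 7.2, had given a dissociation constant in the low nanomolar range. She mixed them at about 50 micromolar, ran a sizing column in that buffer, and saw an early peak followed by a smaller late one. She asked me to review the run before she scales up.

Her choice of conditions is sound. A basic protein binding an acidic piece of a larger assembly does deserve a second look, because many weak contacts acting together can conceal how feeble each one is. When a lone contact depends on attraction that salt screens away, it may survive a column only near 5 mM NaCl.

Her calorimetry excludes that problem. These same constructs bind tightly as monomers in 150 mM NaCl, with no lattice to help them. Even a tenfold dilution on the column leaves them hundreds of times above their dissociation constant. Removing salt would only invite adsorption, nonspecific association and perhaps aggregation. She should continue in the ordinary way.

1. Keep both stocks in 20 mM HEPES, 150 mM NaCl, pH 7.2, and equilibrate the column with about two column volumes of it.

2. Run each protein alone, using the injection volume and concentration planned for the mixture, to establish where the free forms elute.

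3. Mix the adaptor with the coat domain in roughly twofold molar excess. The adaptor is the better partner to have left over because its small size makes it easier to separate from the complex.

4. Incubate the mixture on ice for at least five minutes, inspect it for cloudiness, and spin it before injection.

5. Analyze fractions across both peaks by SDS-PAGE. If the early peak is the complex, it will contain both proteins, with the adaptor well ahead of its position when run alone. The late peak should contain the surplus adaptor.

6. Scale up within the column's recommended loading volume, pool the fractions in which the two bands keep a steady ratio, and concentrate them.

Once the gel confirms co-elution, she can take the early peak at face value and use it as her complex.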